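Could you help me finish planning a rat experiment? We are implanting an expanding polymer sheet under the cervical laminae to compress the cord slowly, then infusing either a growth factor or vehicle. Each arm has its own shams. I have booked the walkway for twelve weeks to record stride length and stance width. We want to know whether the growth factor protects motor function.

Judge motor protection by endpoint swim speed and accelerating rotarod, each relative to matched shams. A treatment can preserve movement while increasing pain, and sore rats may take short, wide steps, so the walkway could rank your arms backwards. Swimming takes the load off the paws. Withhold rotarod training until the end, since it might act as rehabilitation.

Pair gait with von Frey and tail flick tests at baseline and every two weeks. If treated rats walk worse but are more sensitive and perform better, suspect guarding, and report gait and pain separately.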